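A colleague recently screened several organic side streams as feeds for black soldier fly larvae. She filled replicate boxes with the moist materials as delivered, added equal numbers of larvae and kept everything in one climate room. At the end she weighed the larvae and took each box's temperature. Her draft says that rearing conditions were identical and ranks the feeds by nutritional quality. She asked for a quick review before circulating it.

The claim of identical conditions is unsupported. The thermostat governs the air, while bulk substrate makes its own heat. Some materials warm early, probably through microbial activity, and others warm late as the larvae grow. A gap exceeding 20 °C can therefore vanish by harvest. Severe heat may depress growth and moderate warmth may help it, although the size of the effect on weight is not established.

The draft should say that temperatures before harvest were not recorded and that the ranking could reflect heat, nutrition or both.

The most useful change next time is to measure every box's core at least daily, starting at setup. She should also follow pH, edge temperature, larval position and sample weight, and count survivors. She can then compare the height, timing and length of each peak with the growth curve.

If the histories differ, the ranking describes each feed together with the conditions it created. A temperature covariate cannot reliably separate these when only one feed runs hot. That requires otherwise identical cooled and uncooled boxes of every feed.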